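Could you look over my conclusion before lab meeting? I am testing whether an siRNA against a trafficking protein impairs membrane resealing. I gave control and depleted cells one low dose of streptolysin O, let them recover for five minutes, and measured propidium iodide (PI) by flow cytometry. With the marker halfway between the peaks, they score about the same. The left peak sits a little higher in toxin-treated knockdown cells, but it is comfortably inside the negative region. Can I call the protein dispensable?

That displaced left peak may be your phenotype. Cells that seal incompletely take up a little dye, yet your marker calls them repaired. Gentle wounding and a long recovery can conceal the difference further.

First, reanalyze your files. Check both untreated baselines, put the marker at the 99th percentile of live no-toxin cells, and leave it there for all doses.

Next, titrate the toxin from about 50 to 300 ng/ml, binding for five minutes on ice. Allow just one to two minutes at 37 °C with calcium, keeping a five-minute comparison. Chill the cells before staining for a fixed time. Express incomplete resealing as 100 × (P − P₀)/(100 − P₀), with P the percentage above the marker and P₀ its no-toxin value. Look hardest where controls are just beginning to fail, and overlay the histograms to reveal intermediate cells. Calcium-free tubes, including a nonsaturating dose, should show equal wounding.

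Labs have had mixed results with this approach, so verify the answer by imaging attached cells before calling the protein dispensable.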